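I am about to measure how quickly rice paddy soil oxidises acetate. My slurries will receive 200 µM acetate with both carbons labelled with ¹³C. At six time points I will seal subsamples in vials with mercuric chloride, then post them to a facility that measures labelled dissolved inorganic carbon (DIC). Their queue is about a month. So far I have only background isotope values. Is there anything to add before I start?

Yes, freeze an unpoisoned aliquot immediately at every sampling, including zero, at −20 °C or colder. Even generous mercury doses can leave cells respiring acetate while your vials wait, although how often is unknown.

Measure labelled acetate in the frozen aliquots, initially (S₀) and at each time (Sₜ). For each vial, calculate E = [DIC] × (¹³C atom fraction − background fraction). With two labelled carbons, E cannot legitimately exceed 2 × (S₀ − Sₜ). Before fitting rates, exclude and report vials exceeding that ceiling beyond combined measurement error. Lower values are normal, so small failures can escape detection.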